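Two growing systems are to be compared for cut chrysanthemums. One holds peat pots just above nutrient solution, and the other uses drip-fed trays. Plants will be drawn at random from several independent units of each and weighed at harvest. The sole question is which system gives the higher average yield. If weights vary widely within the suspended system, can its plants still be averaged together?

**What to consider.** Peat hanging above solution can be unevenly wet, with some pots exceeding 70% water by volume where roots cling together across the gap. Pots need sorting by root connection when the aim is to describe their moisture, or to find out whether uneven wetting goes with uneven growth.

**Diagnosis.** This comparison asks only about average yield, and the plants are chosen at random. Whatever mixture of wetter and drier pots a system produces is part of how that system performs, and a random sample represents that mixture. Wide variation makes the mean less precise, but does not bias it. Discarding wet pots, or averaging equal numbers from each root class, could misrepresent the crop that a grower would get.

**Action.** Harvest the selected plants at the same age, and trim and weigh them in the same way. Keep each one in the analysis regardless of how wet its pot is. Calculate a mean for each independent unit, then compare the systems using those means and report the difference with its confidence interval.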